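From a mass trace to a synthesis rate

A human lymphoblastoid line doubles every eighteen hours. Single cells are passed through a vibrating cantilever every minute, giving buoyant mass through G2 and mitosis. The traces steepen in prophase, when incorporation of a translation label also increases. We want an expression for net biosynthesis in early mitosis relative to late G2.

A quick ratio of slopes would credit biosynthesis with everything the cell takes in. Buoyant mass sums macromolecules and small solutes, while water contributes almost nothing. Write the slope divided by mean mass as g in the last 30 minutes of G2, and as b + s in the first 15 minutes of mitosis. Here b is net biosynthesis and s is mass accompanying mitotic swelling, possibly ions.

The untreated ratio is R = (b + s)/g. These cells grow about 1% in 15 minutes, so solutes worth just 0.2% of cell mass would add about 0.2 to R. Increased translation places no limit on s.

To remove s, maintain cells in EIPA from one to four hours before mitosis, starting at 10 µM. Confirm by volume that swelling is suppressed, and check that g is preserved. Then R(EIPA) ≈ b/g, and mean R(vehicle) − mean R(EIPA) ≈ s/g.

This subtraction requires b to be unaffected, so compare translation with and without EIPA. If it drops, the terms cannot be separated. The approach is thinly tested, making that check essential.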